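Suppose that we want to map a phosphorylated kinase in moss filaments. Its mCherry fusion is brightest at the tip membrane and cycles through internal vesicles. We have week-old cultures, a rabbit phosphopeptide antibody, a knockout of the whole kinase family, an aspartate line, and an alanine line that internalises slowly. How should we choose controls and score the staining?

Two labels will report different things, one counting every molecule and the other a changing subset. If membership of that subset goes with leaving home and lasts only briefly, the two images need not agree. The alanine line suggests this possibility in moss, so demanding a stained tip could mean rejecting sound preparations.

Phosphorylated wild type may instead be visible only when held inside the cell, whereas an aspartate mimic, immune to phosphatases, may stain at the tip. Begin with one blot of wild-type, phosphatase-treated, alanine and aspartate proteins. Try the mimic as a positive only if it is recognised and the dephosphorylated and alanine forms are faint or absent. Next, use mCherry to test whether brefeldin A traps the kinase. If it does, stain wild type, alanine and knockout with and without the drug. Score tip and interior separately, seeking a tag-associated internal gain confined to wild type.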